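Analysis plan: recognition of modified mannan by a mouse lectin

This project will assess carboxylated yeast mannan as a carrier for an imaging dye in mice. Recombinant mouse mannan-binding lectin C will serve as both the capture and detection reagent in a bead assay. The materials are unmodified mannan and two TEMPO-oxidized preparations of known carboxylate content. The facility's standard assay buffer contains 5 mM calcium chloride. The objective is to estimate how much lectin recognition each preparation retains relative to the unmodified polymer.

Rationale. Retention will be estimated over several calcium concentrations. With the human lectin, 5 mM calcium can understate binding to oxidized mannan relative to native mannan, and 30 mM or more can recover part of the difference. This can happen even when carboxylates are far too scarce to deplete calcium. Whether the mouse lectin behaves similarly is uncertain, since lectins differ in their sensitivity to oxidation. We will test it directly and borrow no correction factor.

Measurements. Buffers will contain 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 or 100 mM CaCl₂. Each sample will remain at its assigned level during capture, washing and detection. All polymers will be diluted twofold from 100 ng/mL to well below 3 ng/mL, and further if the signal is still saturated.

Controls. Every buffer will have its own blank. EDTA in excess of calcium must abolish binding for a run to be accepted.

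Primary outcome. Within each buffer, we will interpolate the concentrations giving a common unsaturated, blank-corrected signal. R will be the oxidized concentration divided by the native concentration. A decline in R with a stable native curve will be read as a buffer-dependent deficit. The primary comparison will use the lowest calcium level at which R plateaus, with further levels added if necessary. Only the gap remaining there will count as a loss that calcium cannot reverse. All levels will be reported.

Supporting analyses. We will compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl, taking equal recovery to suggest general charge screening. We will examine R against degree of oxidation. Any claim of fragmentation will require molar masses from size-exclusion chromatography with light scattering.

Interpretation. R reflects capture and detection together and will not be presented as affinity per residue. High calcium is diagnostic, so statements about recognition in mice will rest on additional curves near 1.2 mM free calcium.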